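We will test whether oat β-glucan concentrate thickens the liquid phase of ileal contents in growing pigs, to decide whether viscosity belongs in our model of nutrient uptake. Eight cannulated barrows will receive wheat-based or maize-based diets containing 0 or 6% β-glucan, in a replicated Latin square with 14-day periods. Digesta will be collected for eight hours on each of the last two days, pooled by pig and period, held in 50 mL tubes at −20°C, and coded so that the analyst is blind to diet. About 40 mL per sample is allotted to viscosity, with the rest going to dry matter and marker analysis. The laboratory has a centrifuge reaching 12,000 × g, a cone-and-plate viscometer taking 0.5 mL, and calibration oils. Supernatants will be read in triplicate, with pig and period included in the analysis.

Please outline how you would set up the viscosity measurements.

The weak point is what happens to the digesta before it reaches the viscometer. Freezing preserves dry matter and marker, but it also concentrates β-glucan between ice crystals, where the chains can associate into aggregates that may not redissolve. Centrifugation would then discard the polymer of interest along with the particles. The size of that loss is uncertain, but it would fall mainly on the supplemented diets and could wrongly remove viscosity from the model. Blinding and triplicate readings would not reveal it.

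The digesta also carries bacterial and possibly cereal enzymes that shorten β-glucan, so holding it unfrozen for a two-day pool risks a similar loss. Wheat contributes viscous arabinoxylan as well as starch, but the unsupplemented wheat diet and the cereal-by-supplement interaction account for that. Carryover is unlikely after twelve days of adaptation. Any extra water that β-glucan holds in the gut is part of the physiological response and should not be corrected away.

The viscometer itself can thin these solutions by shearing them. Choosing a convenient speed for each sample would therefore confound the comparison, and a high speed could shrink the diet effect. Newtonian calibration oils would show neither problem.

Viscosity should be measured on fresh, never-frozen digesta. Collect onto ice, take about 5 mL from each two-hour interval, and promptly spin it at 12,000 × g for ten minutes, which uses the allotted 40 mL over both days. Read the coded, undiluted supernatants straight away on the calibrated instrument at 39°C, in triplicate as volume allows, at one common shear rate, the lowest that gives reliable torque with control digesta. Average the log viscosities by pig and period for the planned analysis, and freeze only the material intended for dry matter and marker.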